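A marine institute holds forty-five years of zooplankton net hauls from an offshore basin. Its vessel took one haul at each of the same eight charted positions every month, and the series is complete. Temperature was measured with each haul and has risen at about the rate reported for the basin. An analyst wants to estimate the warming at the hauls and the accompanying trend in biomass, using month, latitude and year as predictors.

Write the temperature at position x, in month m and year t, as

T = C(x, m) + w × t + error,

where C is the fixed climatology and w is the local warming rate. Averaging over a year's hauls gives

mean T(t) = mean C(t) + w × t + mean error.

The observed slope is therefore w plus any trend in the climatology of the places visited. For moving routes, that extra term is approximately the spatial gradient multiplied by the yearly displacement. Latitude and month covariates leave its east–west part intact, and in open-ocean merchant ship records it can cancel or reverse w. Such records call for fitting the same model to sampled cells and to the entire regional grid.

Here, however, the same eight positions contribute in every month of every year. Mean C is constant, so the extra term is zero and the slope estimates w.

The analyst can proceed as planned. Fit temperature = month effect + a × centered latitude + b × year + error, read b as warming at the stations, and fit biomass with the same predictors.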